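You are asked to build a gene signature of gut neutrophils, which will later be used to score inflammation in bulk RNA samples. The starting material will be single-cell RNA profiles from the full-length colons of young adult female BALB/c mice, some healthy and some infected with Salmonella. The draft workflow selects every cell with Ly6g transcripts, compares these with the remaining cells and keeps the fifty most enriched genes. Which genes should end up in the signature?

**1. Which cells does the draft workflow select?**

It selects distal colonocytes along with neutrophils. In these mice, the colonocytes of the distal colon carry abundant Ly6g RNA of their own, whether or not the animal is infected. Detecting the transcript therefore does not establish that a cell is a neutrophil.

**2. What does that do to the inflammation score?**

Genes enriched in the mixed group include those of normal distal epithelium. A signature built from them partly measures how much distal lining a sample contains. Healthy tissue can then score as inflamed, and two samples cut at different positions can appear to differ in infiltration.

**3. How should the signature be built?**

Settle cell identity before ranking any genes. Cluster the cells, recognise neutrophils by Csf3r and Cxcr2, and recognise epithelium by Epcam, Krt8 and Krt18. Colonocytes belong in the comparison group however much Ly6g they contain. Draw the fifty genes from those enriched in the Csf3r- and Cxcr2-expressing cluster, and leave Ly6g out of the bulk score.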